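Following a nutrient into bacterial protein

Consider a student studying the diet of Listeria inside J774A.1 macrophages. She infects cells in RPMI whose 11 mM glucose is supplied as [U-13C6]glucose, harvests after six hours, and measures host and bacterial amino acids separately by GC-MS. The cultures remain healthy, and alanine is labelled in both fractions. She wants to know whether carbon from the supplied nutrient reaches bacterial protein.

Keep the medium as it is and analyse the spectra normally. Glucose needs to be withdrawn briefly when the tracer is glycerol, because even a little can suppress glycerol labelling in both these cells and their bacteria. Here glucose is itself the tracer, so that problem does not arise. After natural-abundance correction, divide the mean number of labelled carbons in each amino acid by its carbon count and multiply by 100. Excess in the bacterial fraction shows that glucose carbon arrived, although the host may have converted it to other nutrients first.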